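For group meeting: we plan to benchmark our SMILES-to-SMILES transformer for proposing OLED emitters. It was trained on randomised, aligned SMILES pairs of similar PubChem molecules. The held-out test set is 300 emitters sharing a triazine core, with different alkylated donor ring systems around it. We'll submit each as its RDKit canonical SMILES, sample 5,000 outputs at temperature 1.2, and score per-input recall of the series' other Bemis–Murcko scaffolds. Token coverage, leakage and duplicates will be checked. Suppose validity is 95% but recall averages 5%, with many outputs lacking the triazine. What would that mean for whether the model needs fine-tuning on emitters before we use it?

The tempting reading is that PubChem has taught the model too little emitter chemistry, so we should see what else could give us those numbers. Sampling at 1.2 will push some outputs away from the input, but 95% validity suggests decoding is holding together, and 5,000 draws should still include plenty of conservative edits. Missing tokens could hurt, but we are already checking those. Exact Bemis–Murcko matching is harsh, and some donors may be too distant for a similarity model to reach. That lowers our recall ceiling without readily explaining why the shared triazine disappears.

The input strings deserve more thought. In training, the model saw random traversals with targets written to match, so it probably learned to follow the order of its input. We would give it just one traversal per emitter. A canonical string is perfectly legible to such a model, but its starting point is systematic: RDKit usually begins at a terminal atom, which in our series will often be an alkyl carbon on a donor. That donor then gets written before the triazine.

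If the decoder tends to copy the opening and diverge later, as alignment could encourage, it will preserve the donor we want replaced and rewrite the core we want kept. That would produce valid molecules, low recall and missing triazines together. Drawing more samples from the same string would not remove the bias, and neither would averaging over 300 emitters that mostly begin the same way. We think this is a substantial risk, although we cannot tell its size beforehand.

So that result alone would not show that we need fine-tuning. Every scaffold we hope to recover contains the triazine and differs around it, so where should the string begin? A habit of copying the opening would work in our favour if the triazine came first and the donors afterwards. Most atoms in these emitters lie outside the core, so arbitrary starting points would seldom give us that order.

We will generate many traversals per emitter and keep one that opens with the triazine and finishes the ring as early as possible. That means checking the actual atom output order, because a string rooted in the core can branch off through a whole donor before returning. We will run these core-first inputs alongside the canonical ones, with 5,000 samples each at temperature 1.2.

The copying habit is still an inference, so we need to see both triazine retention and recall rise. If they reach useful levels, we will use the existing model with core-first inputs. If recall stays poor even then, we will have a much better case for fine-tuning.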